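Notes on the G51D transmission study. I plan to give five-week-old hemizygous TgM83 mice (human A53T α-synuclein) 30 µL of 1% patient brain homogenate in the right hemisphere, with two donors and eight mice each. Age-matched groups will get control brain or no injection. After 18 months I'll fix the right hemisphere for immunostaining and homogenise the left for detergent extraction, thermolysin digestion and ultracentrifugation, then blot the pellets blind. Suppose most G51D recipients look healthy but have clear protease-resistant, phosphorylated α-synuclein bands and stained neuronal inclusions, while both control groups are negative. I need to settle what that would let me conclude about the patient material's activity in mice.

I could conclude that the G51D material seeds α-synuclein aggregation in TgM83 mice, producing pathology that remains subclinical in most recipients at 18 months.

Could the signal just be leftover inoculum, given that both patient and transgene proteins are human? Each mouse receives the equivalent of only 0.3 mg of brain, of which α-synuclein aggregates are a tiny fraction. To give clear bands, much of that would have to escape clearance for 18 months and reach the uninjected hemisphere, roughly 200 mg of tissue, which I then only partly load on the gel. That is not plausible. Inclusions within the mouse's neurons also fit recruitment of the protein those cells make.

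Negative uninjected mice argue against spontaneous aggregation at this age, and negative control-brain recipients argue against a response to injection or to human tissue generally. Healthy appearance is compatible with seeding, because aggregates can accumulate well before motor signs. I'll report this as transmission of α-synuclein pathology, giving the number of positive mice for each donor.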